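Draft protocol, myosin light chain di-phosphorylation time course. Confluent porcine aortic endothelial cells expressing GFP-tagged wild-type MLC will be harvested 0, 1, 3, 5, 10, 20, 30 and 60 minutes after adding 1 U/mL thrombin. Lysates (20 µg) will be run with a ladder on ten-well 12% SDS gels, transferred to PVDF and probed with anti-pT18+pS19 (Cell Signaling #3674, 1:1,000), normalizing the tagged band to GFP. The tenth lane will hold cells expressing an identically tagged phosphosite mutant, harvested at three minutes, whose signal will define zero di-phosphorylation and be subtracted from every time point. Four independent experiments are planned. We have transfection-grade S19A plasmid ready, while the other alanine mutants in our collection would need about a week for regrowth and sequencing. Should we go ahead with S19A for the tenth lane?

S19A cannot be phosphorylated at both sites, so chemically it is a true zero. But I'm subtracting its antibody signal, and that only works if the signal represents background also present in the wild-type lanes.

Endogenous MLC will still be di-phosphorylated in those cells, but it runs near 20 kDa and the fusion near 47 kDa, so it won't interfere. Differences in expression should be largely handled by normalizing to GFP.

That leaves T18, which S19A retains. With weak stimulation I'd expect little phosphate there, since MLCK prefers S19. Strong stimulation makes the control a better match for the peak samples, but also drives phosphorylation of the remaining site. Three minutes in 1 U/mL thrombin is at the strong end, with Rho kinase active and myosin phosphatase inhibited. The mutant could therefore carry appreciable pT18 alone, a species that should be scarce in wild-type protein, where S19 usually fills first.

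Would the antibody see it? Being raised against the double phosphopeptide doesn't guarantee that it ignores pT18 alone, and nothing here establishes that it does. If it binds, I'd subtract a stimulated signal peculiar to the mutant from every time point. The peak time would survive, but baseline and late values could go negative, distorting fold changes and apparent duration. Four experiments would simply repeat that bias.

I could test S19A first, and a blank lane would be reassuring, but any band would be ambiguous without the double mutant. T18A has the corresponding weakness of retaining S19. Removing both sites avoids the problem, and a week is small against four full experiments.

I don't know that S19A would give a signal, but I'm confident it is the weaker definition of zero. I'll take the week to regrow and sequence T18A/S19A and use that in the tenth lane.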